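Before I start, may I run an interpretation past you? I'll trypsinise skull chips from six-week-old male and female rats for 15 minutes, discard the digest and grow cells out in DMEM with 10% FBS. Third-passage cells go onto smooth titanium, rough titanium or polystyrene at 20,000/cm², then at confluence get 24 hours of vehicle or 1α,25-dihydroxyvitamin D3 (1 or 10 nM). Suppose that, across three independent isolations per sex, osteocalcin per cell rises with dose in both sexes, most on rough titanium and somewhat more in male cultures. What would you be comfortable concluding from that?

The obvious reading is that vitamin D raises osteocalcin in osteoblast-lineage cells from both sexes, and that rough titanium favours that response.

What could undo it? Primary bone cells can drift in culture, so I'd ask whether they are still osteoblastic by third passage. But that is an early, routine passage for explant cultures, and serious drift should leave little osteocalcin and a weak or flat response. A dose-dependent rise in this osteoblast product shows that the relevant character and hormone response have survived. Each isolation also supplies all three surfaces, so passage history can't explain the surface ranking. For it to explain the sex difference, female cells would have to drift consistently faster under identical handling, and nothing here suggests that.

So the straightforward reading holds. I'd be comfortable saying that 1α,25-dihydroxyvitamin D3 increases osteocalcin per cell dose-dependently in calvarial osteoblast cultures from both sexes, most on rough titanium. I'd describe the male response as modestly greater in these cultures, giving its size and confidence interval with three isolations per sex as the replicates.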